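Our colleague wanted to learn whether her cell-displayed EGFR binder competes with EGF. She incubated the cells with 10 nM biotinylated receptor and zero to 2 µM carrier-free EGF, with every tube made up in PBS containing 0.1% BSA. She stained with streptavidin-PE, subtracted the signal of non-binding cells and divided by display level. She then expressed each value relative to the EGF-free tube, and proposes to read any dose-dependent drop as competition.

Her analysis is sound. A flat baseline becomes doubtful when albumin is raised to hundreds of micromolar, which can lift the signal of binders without moving negative controls. Such experiments need an unrelated binder of the same target at each concentration. Here, albumin is about 15 µM and identical in every tube, so it cannot tilt the curve. She should proceed as planned, dividing each background-subtracted, display-normalized signal by the EGF-free value. A dose-dependent drop supports competition with EGF, and her non-binding control is adequate.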